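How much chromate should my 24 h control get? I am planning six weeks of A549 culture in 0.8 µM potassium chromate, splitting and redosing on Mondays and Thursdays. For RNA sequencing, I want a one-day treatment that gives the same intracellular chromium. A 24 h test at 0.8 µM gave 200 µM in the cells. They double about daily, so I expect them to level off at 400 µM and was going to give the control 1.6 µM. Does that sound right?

Measure the chronic burden before choosing that dose, using a two-week pilot with weekly samples to confirm a plateau. Your calculation assumes constant uptake per cell, yet passaged A549 cells can settle around a third of their 24 h value, even with redosing and reduced growth. Your control could overshoot about sixfold.

With backgrounds subtracted, use 0.8 × measured chronic burden / 200, which may come to roughly 0.27 µM. The one-third figure has limited support, so bracket your estimate at the chronic harvest density and interpolate.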